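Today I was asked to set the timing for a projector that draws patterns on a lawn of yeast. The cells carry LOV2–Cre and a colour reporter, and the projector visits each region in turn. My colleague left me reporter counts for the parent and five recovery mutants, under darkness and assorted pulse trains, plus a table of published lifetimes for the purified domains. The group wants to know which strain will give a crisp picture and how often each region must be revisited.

The routine move would be to put the published lifetimes into a simulation with one shared background, but that assumes each mutation changed nothing except the clock. In a fusion I should expect fast and slow mutants alike to leak more. Excision never reverses, so leak during lawn growth would speckle the picture whatever timing I chose.

My first job is therefore to compare each dark sample with the parent's. I will check that growth times and temperatures match, and repeat any that do not. Support for this expectation is slim and other labs' experience varies, so these counts are my test of it.

Next I need a measured ceiling, as cells that lose the plasmid may never convert. I will tabulate dark fractions beside induction, (light − dark)/(ceiling − dark), and remove strains that leak or ignore light.

For the rest, I want periods of 10 and 60 seconds at 10–50% light. If a strain trails the parent only across long gaps, it probably reverts faster. If it trails everywhere, I suspect a feebler enzyme.

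Then I can fit. The active fraction follows dp/dt = kon(1 − p) − koff·p, with kon tracking intensity and near one per second when bright. Taking the DNA sites as saturated, I set R to R0 times the binomial probability of having at least x active subunits among four. Induction is then 1 − exp(−∫R dt). Every strain gets its own koff and R0. There is no leak term, so I cannot rescue rejected strains this way.

I will rerun with each x, make sure the parent's deactivation lands in tens of seconds, and trust ratios to the parent over absolute rates. I will not be surprised if a tenfold change in the table becomes only about twofold here. The revisit interval will come from these fits, followed by a trial picture.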